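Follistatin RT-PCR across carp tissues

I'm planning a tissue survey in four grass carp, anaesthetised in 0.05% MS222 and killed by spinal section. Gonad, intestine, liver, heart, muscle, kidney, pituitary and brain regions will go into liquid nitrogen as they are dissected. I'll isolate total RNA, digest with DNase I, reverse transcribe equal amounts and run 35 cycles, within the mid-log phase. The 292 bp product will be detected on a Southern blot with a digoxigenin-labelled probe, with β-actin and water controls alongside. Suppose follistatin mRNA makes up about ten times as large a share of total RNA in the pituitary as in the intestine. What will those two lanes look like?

Equal amounts of total RNA go into each reverse transcription, so the relevant quantity is the share that is follistatin mRNA. The small size of the pituitary does not matter once enough RNA has been recovered. Its reaction should begin with about ten times as much template, a lead of a little over three cycles.

One concern is RNA degradation, particularly in the intestine, which is rich in nucleases and could appear falsely negative. However, each tissue is frozen as it is dissected, and a 292 bp target tolerates moderate fragmentation. Losing the band would take extensive damage, which should also weaken β-actin. Mild intestinal degradation would only widen the expected gap. Erasing that gap would require the pituitary to lose about nine tenths of its amplifiable template while the intestine stayed intact, which is unlikely with this handling.

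A second concern is saturation, since 35 cycles can bring unequal samples to the same plateau. Here the reaction is stated to be in the mid-log phase, so the starting difference should carry through to the product. The digoxigenin detection can still compress the ratio if the blot is overexposed, but a shorter exposure deals with that.

Both lanes should therefore show a band at 292 bp, with the pituitary clearly stronger and the intestine faint. The difference should be of the order of tenfold, although the blot is only semi-quantitative. If intestinal expression is very low in absolute terms, its band may be barely visible at an exposure suited to the pituitary, which would not establish absence of expression. β-actin should be present at broadly similar strength in both samples, and the water control should be blank.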